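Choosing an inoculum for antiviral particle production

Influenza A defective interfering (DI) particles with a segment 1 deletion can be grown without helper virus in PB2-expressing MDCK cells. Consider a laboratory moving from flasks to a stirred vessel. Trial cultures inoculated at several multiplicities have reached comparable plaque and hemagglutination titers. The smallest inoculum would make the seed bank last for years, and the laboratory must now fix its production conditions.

Comparable titers do not establish comparable potency. Because the cells provide PB2, particles lacking the DI segment should still grow, form plaques and agglutinate red cells. They probably accumulate at very low multiplicity, where co-infection seldom restores the segment. Suppression can be over tenfold weaker at an ordinary titer.

Screen tenfold steps from 0.1 to 0.0001, harvesting each at its own plaque peak, since activity then decays. Measure DI RNA in released particles by replicate junction-spanning RT-qPCR, and divide by the mean copies of segments 5 and 8. A falling ratio with concordant references suggests segment loss. Check all segments for new deletions by RT-PCR, although a clean gel cannot exclude loss.

Base the choice on interference, supported by RNA and titer. Challenge non-complementing cells at multiplicity 0.01, because a heavy challenge hides differences, and read plaques on non-complementing cells. The highest inoculum need not win, even with abundant DI RNA.

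The evidence is narrow, and segment loss is inferred from bulk RNA. Treat production at 0.01 as a starting point, and repeat these checks in the stirred vessel.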